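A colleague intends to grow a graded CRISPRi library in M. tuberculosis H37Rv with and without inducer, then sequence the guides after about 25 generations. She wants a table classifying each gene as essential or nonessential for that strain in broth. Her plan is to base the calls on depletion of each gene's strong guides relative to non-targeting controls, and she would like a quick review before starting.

Go ahead with strong-guide depletion as planned. It directly tests whether the cells can grow when a gene is heavily repressed.

Extra care with these libraries is needed when two M. tuberculosis strains are compared. There, the area between curves can miss very sensitive genes that become more sensitive without showing a dose response, so fitted fitness at zero guide strength is compared too. This project involves one strain and seeks no such difference. A gene depleted at every strength will still register through its strong guides. The plan is approved as written.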